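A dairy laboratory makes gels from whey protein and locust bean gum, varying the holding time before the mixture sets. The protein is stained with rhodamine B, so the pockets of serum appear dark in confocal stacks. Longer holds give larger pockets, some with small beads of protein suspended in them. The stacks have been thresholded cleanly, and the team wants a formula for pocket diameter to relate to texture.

Count the suspended protein beads as serum before calculating any diameter. The reason follows from how the pockets form. As serum regions grow and merge, they can engulf protein, which a correct threshold labels just like the walls.

A distance transform measures to the nearest protein of either kind. In a spherical pocket of diameter D with a central bead of diameter d, the largest empty sphere must fit between bead and wall. Its diameter is therefore D/2 − d/2. Even a tiny bead halves the answer, although off-centre beads cost less. Long holds could thus seem to give finer gels than they do.

Label the protein's connected components in 3D, since real strands look detached in single slices. In a copy of the mask, convert components wholly surrounded by serum, checking those at the stack edges by eye. Twice the maximum calibrated distance in each pocket now gives its largest inscribed diameter. Keep the original mask for the protein fraction.

This correction rests on geometry and has had little testing, so check it against manual wall-to-wall widths.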